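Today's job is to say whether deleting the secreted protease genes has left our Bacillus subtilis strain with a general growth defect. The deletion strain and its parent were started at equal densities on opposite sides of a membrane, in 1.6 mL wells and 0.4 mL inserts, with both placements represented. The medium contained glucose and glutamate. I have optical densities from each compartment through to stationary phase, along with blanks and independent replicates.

Do the unequal volumes matter here? Depending on placement, the deletion strain makes up 80% or 20% of all starting cells. If nitrogen had to be released from protein, that could decide whether anything grew, because a large majority of non-producers can drain the nutrients that producers need, even through a membrane. How badly varies between organisms and labs, so on protein I would check several ratios and substrate levels through to plateau.

But these cultures were given glutamate and glucose, which both strains take up directly. Neither depends on the protease for food, and its cost should be tiny in this medium. I can treat these as ordinary growth curves.

I will subtract the blanks, plot the natural log of optical density against time, and take the slope of the straight portion as the growth rate. Then I will compare rates and plateau densities between strains, well against well and insert against insert, and report the differences with confidence intervals across replicates. A consistent shortfall would indicate a growth defect in this medium.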